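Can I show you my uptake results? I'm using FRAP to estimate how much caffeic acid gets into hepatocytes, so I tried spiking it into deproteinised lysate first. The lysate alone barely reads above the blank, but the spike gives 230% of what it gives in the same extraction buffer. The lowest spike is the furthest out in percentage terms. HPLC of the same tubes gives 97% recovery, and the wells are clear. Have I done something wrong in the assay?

Probably not. My best bet is glutathione, which is abundant in hepatocytes and survives deproteinisation. It reacts poorly with FRAP reagent alone, but even a small excess can inflate caffeic acid's signal severalfold, possibly by converting oxidised caffeic acid into forms that reduce more iron. The lowest spike has the most glutathione per molecule, so it gets the biggest boost. Your HPLC recovery and clear wells argue against a spiking error or turbidity.

To check, spike caffeic acid into buffer containing glutathione at your lysate's concentration, or try 10, 50 and 250 µM. Also treat some lysate with 2 mM N-ethylmaleimide for 15 minutes at about pH 7 before spiking, with a matching buffer control. Mercury(II) acetate, added before the reagent at 2.5 moles per mole of thiol, also masks glutathione, but is highly toxic and needs hazardous-waste disposal. If glutathione reproduces the boost and blocking thiols removes it, you have your cause and a possible fix. If neither happens, compare the final well pH, which should be about 3.6 in both, and keep read times identical.

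For the uptake measurements, I'd use your HPLC. It already gives good recovery and can separate caffeic acid from the methylated and conjugated metabolites that hepatocytes make. Wash the cells quickly in ice-cold buffer and include a 4 °C control to estimate surface binding.

If you need FRAP for throughput, block the thiols, calibrate in identically treated lysate and check a subset by HPLC. Don't divide by 2.3, because the boost varies with concentration.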